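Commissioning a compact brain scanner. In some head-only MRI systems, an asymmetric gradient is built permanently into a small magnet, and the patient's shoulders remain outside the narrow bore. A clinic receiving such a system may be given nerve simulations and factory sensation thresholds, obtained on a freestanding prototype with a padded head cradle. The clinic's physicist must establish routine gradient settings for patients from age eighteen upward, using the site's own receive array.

Factory thresholds describe the people tested and where their heads lay. Both matter most for the axis that stimulates the face, typically left-right. Its threshold increases with age and with footward displacement, for which 20 mT/m per centimeter is a rough guide. A prototype that cannot image may thus substantially overstate it while matching simulations and predicting the other axes tolerably.

The physicist therefore tests this axis first on the installed system. A suitable group comprises 20–30 volunteers covering the patient ages, including the youngest. Each lies in the clinical array at the greatest depth used, and a localizer gives the glabella's distance from isocenter. Amplitude is raised to first sensation at several rise times.

All outcomes, including no sensation at full output, enter a logistic regression on amplitude, rise time, age, and offset, with age and offset also interacting with rise time. Solving for zero log-odds gives the amplitude that half would feel. Limits are based on young adults at full depth.

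Evidence across designs is thin, so position sensitivity should be checked locally at 2 and 4 cm footward. Symmetric and whole-body gradients may behave differently.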